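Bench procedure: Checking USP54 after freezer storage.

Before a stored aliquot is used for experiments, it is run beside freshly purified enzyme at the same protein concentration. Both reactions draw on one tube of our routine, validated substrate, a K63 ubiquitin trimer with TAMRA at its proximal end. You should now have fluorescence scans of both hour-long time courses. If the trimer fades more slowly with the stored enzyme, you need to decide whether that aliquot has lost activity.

1. Fit both time courses and compare the rates directly. Use fraction of trimer remaining = exp(−k_obs·t), since a whole curve is more reliable than one lane. Low USP54 rates are suspect when the substrate is labeled with FlAsH, which impairs the enzyme. This substrate carries TAMRA and is already validated, so there is nothing to rebuild.
2. Confirm that the bands used in the fits are below detector saturation. Clipped starting bands make the decay appear slower.
3. Divide the stored enzyme's k_obs by that of the fresh enzyme. With protein concentration and substrate matched, this ratio estimates relative activity under these conditions.
4. Leave lingering diubiquitin out of the judgment. Even healthy USP54 processes the dimer more slowly than the trimer.
5. Repeat the pair from independent dilutions, because a pipetting error can resemble a modest loss.
6. Accept a reproducible shortfall as lower activity in the stored preparation. Use more of it for routine digests, or switch to fresh enzyme for kinetics, where the active concentration affects the reported constants.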